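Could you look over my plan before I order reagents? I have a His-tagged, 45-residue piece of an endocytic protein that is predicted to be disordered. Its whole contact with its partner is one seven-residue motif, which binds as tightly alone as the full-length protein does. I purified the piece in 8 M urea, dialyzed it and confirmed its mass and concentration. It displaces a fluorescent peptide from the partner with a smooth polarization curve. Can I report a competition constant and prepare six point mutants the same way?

Polarization falls as your fragment takes over the pocket and the released probe tumbles faster. Urea exposure can distort that measurement when local structure must position two separated motifs to bind together, because dialysis may not restore the arrangement. Such fragments need native purification. Yours binds entirely through one short motif, so it has no such arrangement to lose.

Go ahead with the urea protocol for all six mutants. Measure the probe's dissociation constant with your partner batch, titrate each dialyzed fragment, fit a competitive binding model and report the constants.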